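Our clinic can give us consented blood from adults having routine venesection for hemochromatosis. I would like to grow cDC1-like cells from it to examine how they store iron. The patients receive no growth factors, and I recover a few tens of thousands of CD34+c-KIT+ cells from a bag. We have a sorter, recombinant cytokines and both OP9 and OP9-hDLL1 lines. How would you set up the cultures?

Most people would bulk up those cells in cytokines, then transfer them to OP9/OP9-hDLL1. With non-mobilized blood, the first stage can fail outright and the second disappoint. Obtain human bone marrow mesenchymal stromal cells, irradiate them (16 Gy), and combine them 3:1 with irradiated OP9-hDLL1 (30 Gy). Next day, add freshly sorted progenitors and your FLT3L-containing cocktail, harvesting on days 14–21. Anticipate approximately 100-fold growth, ten times what OP9-only feeders provide, and a larger cDC1-like share. Experience varies between labs and your patients may differ, so compare both feeder layers on the first bag.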